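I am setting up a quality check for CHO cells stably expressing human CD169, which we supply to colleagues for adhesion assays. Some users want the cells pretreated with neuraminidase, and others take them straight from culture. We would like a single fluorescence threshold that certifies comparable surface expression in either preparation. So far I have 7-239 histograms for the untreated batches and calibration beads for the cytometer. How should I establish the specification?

Build the expression specification around clone 7D2, once you have validated it in these cells. With 7-239, the same batch could fail before neuraminidase and pass afterward. Sialic acids on the cell surface can conceal CD169 from that clone, in spite of half-maximal binding near 3 nM, and removing them raises staining without any extra protein. Beads cannot correct for receptors that were never labeled.

The datasheets will not reveal this difference, since both clones recognize the terminal domain and block ligand binding. Nevertheless, 7D2 staining increases only slightly after digestion.

1. Take several independent batches and halve each. Expose one half to 0.4 U/ml Clostridium perfringens neuraminidase at 37 °C for one hour, and incubate the other in buffer. Require a fall in MAL-II signal.
2. Titrate 7D2 and 7-239 on both halves, always with one probe per tube to avoid interactions. Apparent saturation on undigested cells is no guarantee of full labeling.
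3. Record background-corrected medians and find the digested-to-buffer ratio, R, for each antibody.
4. Log R(7-239) / R(7D2) as a separate, uncalibrated measure of unmasking. Values consistently above one with stable 7D2 indicate that similar amounts of receptor have become easier to reach.
5. Confirm that digestion increases GM3 liposome binding and that CD169 blockade prevents the binding. Do not express this per unit of 7-239, which would hide some of the gain your users care about.

If 7D2 is nearly the same across each pair, set your common threshold with it. If both clones increase considerably, compare surface abundance by biotinylation and immunoblotting first.

Experience with this antibody pair rests on one mouse lymphoid line, and hamster cells have their own glycosylation. Yours could show a different shift or none, so derive the tolerances from your own batches.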